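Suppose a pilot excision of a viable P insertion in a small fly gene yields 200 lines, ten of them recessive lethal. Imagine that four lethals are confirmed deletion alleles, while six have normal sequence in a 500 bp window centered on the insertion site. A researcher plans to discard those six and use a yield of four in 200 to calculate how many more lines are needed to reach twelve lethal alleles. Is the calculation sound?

Start from how lines enter the count. Among N lines, D lethal alleles have lesions that the local assay detects. Another C lethals look clean, and some number A of these are also alleles. The yield is therefore (D + A)/N.

The plan sets A to zero. Yet a read extending 250 bases each way says nothing beyond that. Clean-site lethals can be alleles and can carry tiny indels 1–2 kb away. Since that evidence comes from one insertion at *acal*, it supplies no value for A here.

To measure A, cross all six and the parent to a spanning deficiency. Keep lines that fail where the parent complements, and assign them using independent alleles and neighboring mutations. Sequence their whole gene and flanks against the parent, confirm unique changes by independent PCR, and test rescue. Those changes remain candidates, so the count rests on the crosses.

The additional lines needed are roughly (12 − 4 − A) × 200/(4 + A), which ranges from 400 down to 40. Do the crosses before sizing the screen.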